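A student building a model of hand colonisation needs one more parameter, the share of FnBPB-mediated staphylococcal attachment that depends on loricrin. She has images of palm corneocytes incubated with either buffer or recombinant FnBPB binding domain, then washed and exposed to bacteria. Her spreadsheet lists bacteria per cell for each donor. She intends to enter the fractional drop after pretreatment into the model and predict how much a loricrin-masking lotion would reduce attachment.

Taking that drop at face value could predict that a useful lotion does nothing. To see why, write the background-corrected buffer count as U = L + R, where L depends on the ligand and R is the remainder.

A blocker removes a fraction f of L. If it also associates with the adhesin on bacteria, it recruits B additional bacteria. The treated count becomes T = (1 − f)L + R + B, so

1 − T/U = (fL − B)/U.

When B approaches fL, the drop vanishes however large L is. Totals cannot separate these terms, and omitting zinc does not guarantee that B is zero.

The remedy is to minimise B by changing the blocker. Split each donor's cells among buffer, loricrin-binding ClfB domain, FnBPB domain and nonbinding ClfA domain, starting at 6 µM. Record clumped bacteria divided by total bacteria as a warning of B. If ClfB produces no clumps and ClfA has no effect, titrate ClfB to a plateau and use its 1 − T/U.

That estimate covers every shared ligand, so it may overstate loricrin's part. Bridging itself remains hypothetical. Check whether immobilised FnBPB domain captures only bacteria carrying FnBPB.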